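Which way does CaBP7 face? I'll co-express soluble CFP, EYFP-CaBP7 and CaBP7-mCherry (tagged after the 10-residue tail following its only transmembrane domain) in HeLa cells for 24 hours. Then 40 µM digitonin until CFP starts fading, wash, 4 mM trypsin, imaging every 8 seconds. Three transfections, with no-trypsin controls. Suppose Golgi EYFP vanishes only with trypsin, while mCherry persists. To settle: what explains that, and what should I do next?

Let's start with what we see, which is fluorescence held at the Golgi. Trypsin need only cut a tag's tether for it to diffuse away, as CFP does. Losing EYFP only with trypsin therefore puts the N-terminus in the cytosol and shows that the enzyme got in.

Could mCherry persist outside too? Its barrel resists proteolysis, but the tail and flexible start of the tag should offer cleavage sites. If CaBP7 merely sat on the surface, we would expect red to leave with yellow. An inaccessible tether is possible but less likely.

Could mCherry have forced its own entry? Lengthening the tail lets the transmembrane segment emerge during translation, so the insertion route may change. To mislead us, though, the tag must create a crossing that otherwise never happens. A lone hydrophobic segment followed by ten residues is already a typical tail anchor, and either route should leave the large N-terminal domain outside. Shared Golgi targeting of both fusions also argues against gross misinsertion.

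So we read CaBP7 as a tail-anchored protein with a cytosolic N-terminus and a luminal C-terminus. Next, we can replace mCherry with a short glycosylation tag, placing the acceptor far enough from the membrane. A PNGase F-sensitive shift, absent in an acceptor-site mutant, would confirm luminal exposure without the bulky fusion.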